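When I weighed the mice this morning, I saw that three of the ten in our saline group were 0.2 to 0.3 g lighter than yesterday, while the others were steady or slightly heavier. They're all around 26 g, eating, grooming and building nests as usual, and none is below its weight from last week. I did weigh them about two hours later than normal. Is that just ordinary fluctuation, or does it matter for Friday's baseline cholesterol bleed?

That's ordinary fluctuation, and it doesn't matter for Friday's bleed. A change of 0.2 to 0.3 g is about 1% of a 26 g mouse, easily explained by gut contents and a bladder emptying. Mice eat mostly at night and get lighter through the morning, so weighing two hours later could account for it. With normal behavior and no loss since last week, all three can stay in as planned.

On Friday, bleed at a time of day you can repeat for later samples, keep any fast the same length for everyone, and alternate between groups. Carry on with your usual weighing, and only look closer if a mouse keeps losing for several days, drops about 5%, or stops eating or grooming.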